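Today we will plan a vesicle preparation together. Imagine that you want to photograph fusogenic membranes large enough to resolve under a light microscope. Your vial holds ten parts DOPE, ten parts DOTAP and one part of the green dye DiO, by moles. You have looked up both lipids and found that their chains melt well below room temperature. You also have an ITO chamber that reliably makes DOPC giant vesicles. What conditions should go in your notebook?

Write down three degrees Celsius, and underline it. You have learned to swell lipids above their melting temperature, but that only ensures fluidity. To grow a vesicle, you also need sheets that can peel apart.

Equimolar DOPE and DOTAP form such sheets over a wide temperature range. Add five mole percent dye, however, and bridges can appear between them by twenty degrees. At body temperature, expect many bridges and inverted micellar structures. You could blame the positive charge, clean with plasma and turn up the field, but without cooling you would get only a few multivesicular clusters.

So here is the procedure. Spread about fifteen microliters of your chloroform solution, at roughly one milligram per milliliter, on ITO cleaned with nitrogen plasma. Give it fifteen minutes under vacuum. Add a one-millimeter spacer, close the chamber and fill it with 150 millimolar sucrose. Now apply the field for three hours at three degrees, plus or minus one. You will need more amplitude than DOPC does, so work upward across cold runs, watching for smaller vesicles as you go.

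Meanwhile, cover your viewing glass with avidin at one milligram per milliliter for ten minutes, then rinse. This reduces sticking. Move the vesicles into osmotically matched glucose, leave them half an hour at twenty degrees, and count only those that sink. The microscope can stay at room temperature. Do not discard a vesicle for having bright fluid domains or a motionless outline. And if nothing sinks, put a thermometer on the swelling chamber first.

We infer that the bridges explain the failure, and three degrees is not a proven optimum. With a new recipe, run cold and room-temperature chambers side by side, and always ask where the whole mixture, dye included, is lamellar.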